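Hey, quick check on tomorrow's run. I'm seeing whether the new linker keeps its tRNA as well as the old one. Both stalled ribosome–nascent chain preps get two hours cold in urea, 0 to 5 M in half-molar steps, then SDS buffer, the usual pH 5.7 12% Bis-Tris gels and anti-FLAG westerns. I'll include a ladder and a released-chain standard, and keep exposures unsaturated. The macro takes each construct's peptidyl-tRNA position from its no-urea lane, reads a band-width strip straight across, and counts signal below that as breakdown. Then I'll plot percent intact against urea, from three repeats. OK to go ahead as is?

The chemistry looks suitable. The ester joining chain to tRNA is vulnerable to alkali and heat, so cold incubation and pH 5.7 gels should keep handling losses low, assuming the usual mild sample preparation. Carbamylation should be slight after two cold hours. Unsaturated exposures protect the quantification, and unequal transfer of the two species should affect both constructs similarly.

The macro needs more thought. Reading a straight strip assumes that an intact molecule runs at the same position in every lane. That is usually reasonable for a fully denatured protein coated in SDS. Peptidyl-tRNA, however, carries a large RNA that SDS does not reliably unfold, and its mobility depends partly on its shape. Across this titration, urea may change that structure or its remaining associations, and gentle preparation may not erase the differences before loading. Urea is uncharged and largely stays near the wells, so some refolding is possible, but the samples still enter the gel from different conditions. Their differing composition can also distort lanes.

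A shift of only part of a band's width would move intact material outside the strip. If it moved downward, the macro would call it breakdown, producing a smooth, convincing urea dependence without any cleavage. Three repeats would reproduce that error, and it need not cancel between different linkers. The ladder and released-chain standard help identify true release, but the proposed rule counts everything below the strip regardless of whether it matches that standard.

The run can go ahead, but the scoring should change. A shift is a plausible risk rather than a certainty, and it directly mimics the result being sought. Locate the peptidyl-tRNA band separately in each lane and score release at the released-chain position. Also include an RNase-treated portion of each 5 M sample, diluted before digestion, to confirm that any displaced band still carries tRNA.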